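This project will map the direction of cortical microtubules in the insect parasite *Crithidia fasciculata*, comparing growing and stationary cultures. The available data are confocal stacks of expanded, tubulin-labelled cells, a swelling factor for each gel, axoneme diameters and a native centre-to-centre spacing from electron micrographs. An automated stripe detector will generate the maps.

We will measure the period before fixing the detector's window, because one structure cannot calibrate another. The *Trypanosoma brucei* corset reaches about 300 nm, apparently sixfold, when gel, cell length and axonemes suggest about 4.7-fold, and *Crithidia* may differ again. For each condition, we will search Fourier transforms of about ten flat patches over periods of 0.8–2 times the product of native spacing and gel factor. The dominant band must reproduce the stripes when inverse-transformed, and its removal must largely erase them. The window will be centred on the measured mean and cover the variation between patches.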